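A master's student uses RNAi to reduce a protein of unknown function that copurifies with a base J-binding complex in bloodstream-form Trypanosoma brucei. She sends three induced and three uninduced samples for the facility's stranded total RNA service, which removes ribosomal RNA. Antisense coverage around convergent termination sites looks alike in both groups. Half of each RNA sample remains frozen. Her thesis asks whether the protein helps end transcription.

Question 1. Can she conclude that termination is normal?

She cannot. Depleted libraries hold some 10–100 times more background antisense than poly(A) libraries, which can hide a responding minority. If a fraction f rises k-fold, the total changes by 1 + f(k − 1). A hypothetical sixfold rise in 1% gives only 1.05-fold, however deeply she sequences.

Question 2. What should she do with the frozen RNA?

She should make stranded oligo(dT)-selected libraries from all six samples, ideally alongside a J-null control. Within each preparation, she should count antisense in 5 kb windows every 1 kb, express it per million mapped reads, and plot induced over uninduced against unit boundaries. Sense coverage should remain steady.

Question 3. How should she interpret the two datasets together?

Boundary peaks confined to poly(A) RNA would resemble J loss, although only nascent RNA can distinguish readthrough from altered processing or stability. Her original libraries still matter because they test for the broad rise, up to about twofold, that H4v loss causes and poly(A) selection largely misses.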